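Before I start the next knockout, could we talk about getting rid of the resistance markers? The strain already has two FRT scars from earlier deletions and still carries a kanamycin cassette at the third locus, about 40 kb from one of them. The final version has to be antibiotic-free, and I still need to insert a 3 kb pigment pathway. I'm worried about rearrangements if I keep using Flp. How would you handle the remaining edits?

I'd stop using Flp and go scarless. Recombination with the scar 40 kb away could delete or invert the intervening DNA, depending on orientation.

Assuming this is E. coli, use lambda Red with Cas9 targeting the kanamycin gene, and replace the cassette and both its FRT sites with the pigment pathway, using roughly 500 bp homology arms. That does two jobs at once, provided the locus suits expression. Check that your editing plasmids don't need kanamycin selection. Make the next knockout the same way, or do it first if the pigment slows growth.

If Cas9 is troublesome, sacB counterselection is slower but also scarless. Freeze each intermediate, cure the plasmids, confirm antibiotic sensitivity and sequence the final genome, ideally with long reads to catch rearrangements.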